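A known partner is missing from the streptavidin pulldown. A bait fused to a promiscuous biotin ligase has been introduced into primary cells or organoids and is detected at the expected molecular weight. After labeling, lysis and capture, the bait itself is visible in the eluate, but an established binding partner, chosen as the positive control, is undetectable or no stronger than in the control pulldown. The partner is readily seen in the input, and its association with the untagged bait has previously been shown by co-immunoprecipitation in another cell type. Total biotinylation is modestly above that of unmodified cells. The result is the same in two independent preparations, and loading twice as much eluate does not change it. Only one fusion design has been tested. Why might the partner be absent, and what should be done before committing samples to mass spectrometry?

Weak labeling is my first suspect, followed by fusion geometry. Bait recovery proves little because the ligase labels its own fusion most readily. Hold off on mass spectrometry and consider these causes in order.

1. Labeling is insufficient. Try 50 and 500 µM biotin for 10 minutes to 4 hours with TurboID, or 16 to 24 hours with BioID. With UltraID in expanded primary human T cells, the usual 50 µM for 10 minutes can fail and the minimum needed is uncertain, so compare both doses at 2 and 16 hours. Wash out free biotin thoroughly and check the flow-through for uncaptured biotinylated protein.
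2. The ligase cannot reach the partner. Labeling requires exposed lysines within roughly 10 nm, so try the other terminus and a flexible linker of 15 to 25 residues.
3. The tag disrupts binding or localization. Compare staining with the endogenous bait, and move the ligase away from binding or targeting regions.
4. The interaction is absent in these cells or needs a stimulus. Supply that stimulus or choose another positive control.

The quickest discriminator is co-immunoprecipitation in your own cells, comparing the fusion with untagged bait. If both recover the partner, suspect labeling or reach. If only untagged bait does, the tag interferes. If neither does, suspect cell context, provided the assay works in the original cell type.

Start cloning the opposite fusion now and screen it in that cell type to spare primary material. Proceed once a known partner is reproducibly enriched over a localization-matched ligase control. Some true partners never label, so fall back on reciprocal tagging or affinity purification.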